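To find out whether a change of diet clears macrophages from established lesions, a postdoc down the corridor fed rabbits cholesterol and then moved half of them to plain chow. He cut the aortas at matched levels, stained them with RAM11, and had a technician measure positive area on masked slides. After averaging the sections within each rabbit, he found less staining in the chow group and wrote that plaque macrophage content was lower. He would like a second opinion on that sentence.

A quick comparison can understate macrophage loss after cholesterol withdrawal when the stain is Mac-2. That marker picks out the galectin-3-positive subset, which makes up more of the population once the diet improves. Here the antibody was RAM11, the standard broad macrophage marker for rabbits, so a cell's inclusion did not depend on its galectin-3. His measurement answers his question, and it needs no correction or extra staining. He should keep the sentence and give the difference between diets with its confidence interval.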